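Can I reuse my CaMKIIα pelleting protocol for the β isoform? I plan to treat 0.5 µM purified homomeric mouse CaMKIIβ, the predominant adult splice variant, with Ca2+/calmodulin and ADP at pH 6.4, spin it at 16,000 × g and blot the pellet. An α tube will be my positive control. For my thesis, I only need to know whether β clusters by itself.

A pellet band reports only what your chosen spin brings down. With β under these conditions, induction barely raises that band at 16,000 × g, yet raises it clearly at 100,000 × g. Your α tube would therefore look convincing while β gave a false negative, because success with α does not validate the spin for β.

Use pre-cleared kinase, and include a non-induced tube at pH 7.4 with EGTA and no calcium, calmodulin or ADP. Spin both at 100,000 × g for 30 min at 4 °C, blot pellets and supernatants, and base your answer on that comparison.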